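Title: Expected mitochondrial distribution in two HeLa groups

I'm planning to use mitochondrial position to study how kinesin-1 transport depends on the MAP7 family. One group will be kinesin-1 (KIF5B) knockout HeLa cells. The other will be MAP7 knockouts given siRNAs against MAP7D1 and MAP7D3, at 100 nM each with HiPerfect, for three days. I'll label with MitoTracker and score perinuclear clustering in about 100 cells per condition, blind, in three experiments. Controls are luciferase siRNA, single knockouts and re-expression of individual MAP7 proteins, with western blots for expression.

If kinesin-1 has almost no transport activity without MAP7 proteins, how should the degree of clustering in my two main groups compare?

MAP7 proteins bind microtubules, so removing three of them could conceivably move mitochondria by altering the tracks. However, microtubules assemble without them, and HeLa cells retain other stabilisers such as MAP4. A modest change in density would still leave routes to the periphery, while wholesale loss would also impair dynein and tend to scatter mitochondria. Track damage is therefore unlikely to drive this comparison.

With kinesin-1 nearly inactive, dynein should pull mitochondria inward in both groups. Expect strong, broadly similar perinuclear clustering, perhaps slightly milder in the MAP7-depleted cells because siRNA leaves some protein. Luciferase controls should remain spread out, and re-expressing a functional MAP7 protein should restore spreading in the depleted group.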